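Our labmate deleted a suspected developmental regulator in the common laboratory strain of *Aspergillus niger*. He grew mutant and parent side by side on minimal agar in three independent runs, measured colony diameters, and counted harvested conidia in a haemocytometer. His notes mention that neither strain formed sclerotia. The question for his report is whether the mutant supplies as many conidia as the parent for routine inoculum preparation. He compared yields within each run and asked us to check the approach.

Plates like these mislead when someone uses them to judge sclerotium formation. The laboratory parent makes essentially none on ordinary media, so a mutant's defect stays hidden until both are grown on an inducing medium, such as malt extract agar with 1% Triton X-100. His report, however, concerns conidial supply. The parent conidiates readily on minimal agar, so a lower yield would be visible, and detergent-free plates are the right place to measure it.

He should go ahead as planned. For each plate, he multiplies the concentration in the counted sample by the dilution factor and the harvest volume to obtain total conidia. He then divides the mutant's mean yield by the parent's within each run and reports the three ratios with their spread. Giving yield per unit of colony area as well will show whether any shortfall simply reflects smaller colonies. Provided that inoculum, culture age and harvesting were matched, this answers his question without further plates. The absence of sclerotia has no bearing on that conclusion.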